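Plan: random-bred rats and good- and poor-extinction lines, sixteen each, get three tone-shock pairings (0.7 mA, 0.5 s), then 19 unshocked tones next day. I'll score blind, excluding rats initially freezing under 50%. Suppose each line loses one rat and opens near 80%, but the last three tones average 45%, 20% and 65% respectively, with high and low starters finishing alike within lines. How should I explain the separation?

The shock does more than supply a standard lesson, since lines differing in sensitivity could learn unequal fear from the same 0.7 mA. Late freezing might then reflect stronger conditioning, with similar opening scores concealing the difference near a ceiling. To explain a 45-point gap, however, that hidden difference would have to be large. All lines open near 80%, with some room above, and high and low starters finish alike within lines. If initial strength governed the endpoint, high starters should finish higher.

The exclusion rule removes weak learners but could also select a different subset of each line. Here it removes just one of sixteen from each. Even a rat finishing 50 points from its line's mean would shift that mean by only about 3 points.

The tones, chamber and handling can also produce habituation, contextual fear or quiet resting that resembles freezing. These exposures are shared, and nothing suggests that one line rests enough to create so large a gap, particularly when the scorer can distinguish a tense freezing posture from sleep.

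The separation is best explained as a line difference in within-session extinction, consistent with a heritable trait, despite comparable initial conditioned fear. Freezing falls by about 60 points in the good-extinction line, 35 in the random-bred rats and 15 in the poor-extinction line, with fifteen rats each. Whether extinction memory also differs would be a question for a later retention test.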